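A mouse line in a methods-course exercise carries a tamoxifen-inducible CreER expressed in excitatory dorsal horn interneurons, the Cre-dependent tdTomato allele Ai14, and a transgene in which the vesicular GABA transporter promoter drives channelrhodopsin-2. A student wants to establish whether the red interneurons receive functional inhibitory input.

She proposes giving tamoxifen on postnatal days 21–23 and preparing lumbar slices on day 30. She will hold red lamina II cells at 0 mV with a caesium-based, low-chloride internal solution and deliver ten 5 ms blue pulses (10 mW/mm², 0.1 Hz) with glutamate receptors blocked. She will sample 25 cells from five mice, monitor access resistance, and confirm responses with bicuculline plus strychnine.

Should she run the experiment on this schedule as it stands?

For this schedule to work, the cells must be red by day 30, the inhibitory neurons must respond to light by then, and the recorded current must be identifiable as synaptic inhibition.

The labelling has seven days from the last tamoxifen dose and nine from the first. Recombination and tdTomato accumulation from Ai14's strong promoter take days, so that is enough. Incomplete recombination would leave fewer cells to choose from, but she needs only about five per mouse.

The more demanding requirement would be building up enough channelrhodopsin in axons within a week, if its expression also depended on Cre. Here, however, the vesicular GABA transporter promoter drives it directly. It has been accumulating independently of tamoxifen, and activating Cre will not switch it on in the red cells.

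That still leaves the possibility that the transgene is expressed in some excitatory neurons despite its promoter. Their glutamatergic output would be blocked, though, and a photocurrent in the recorded cell would be small at 0 mV, near its reversal potential, and would survive bicuculline plus strychnine. Neither would pass as inhibitory input.

Real inhibition should be easy to see, because low internal chloride gives a large driving force for outward current at 0 mV and caesium improves the clamp. The light pulses are adequate for typical channelrhodopsin activation, ten seconds between them allows substantial recovery, and the two antagonists cover both GABA-A and glycine receptors. Slicing may sever some inputs, so a silent cell would not prove a lack of innervation, but that cannot create false responses, and 25 cells from five mice is a reasonable sample for establishing that the input exists.

Yes, she should run the experiment on the proposed schedule as it stands.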